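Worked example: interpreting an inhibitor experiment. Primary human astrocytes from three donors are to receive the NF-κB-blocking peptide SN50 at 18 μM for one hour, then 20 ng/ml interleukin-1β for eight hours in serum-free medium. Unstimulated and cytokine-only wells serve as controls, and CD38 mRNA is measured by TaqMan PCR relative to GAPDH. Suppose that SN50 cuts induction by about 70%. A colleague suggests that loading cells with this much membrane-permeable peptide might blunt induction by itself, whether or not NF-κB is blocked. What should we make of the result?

SN50 joins a hydrophobic, membrane-crossing sequence to the nuclear localisation sequence of NF-κB p50. It competes for the nuclear import machinery, so it must enter cells in substantial amounts to work. Interleukin-1β strongly activates NF-κB, and an hour of pretreatment puts the inhibitor in place before that signal arrives. Reduced CD38 induction is the expected outcome if the gene depends on this pathway.

For the colleague's explanation to hold, the peptide load alone would have to remove most of the response, by injuring the cells or broadly disrupting signalling or transcription. The dose is relevant here. At a molecular mass of about 2,800, 18 μM is roughly 50 μg/ml, an ordinary working concentration for SN50 that cultured cells generally tolerate over several hours. The readout also matters. Because CD38 is expressed relative to GAPDH, simply losing cells or recovering less RNA would not produce the fall. The peptide would have to suppress the induced transcript about threefold relative to the reference. A modest nonspecific contribution is conceivable, but an effect of that size from peptide loading at this dose is unlikely, whereas blocked nuclear import readily explains it.

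The wells described do not measure that contribution directly. The import-inactive analogue SN50M at 18 μM would do so, and would be expected to leave induction largely intact. Its absence limits how precisely the 70% can be assigned, but does not make peptide loading an equally likely explanation. Likewise, the remaining 30% need not represent a separate pathway, since competitive inhibition is seldom complete.

We should take the result as good pharmacological support, short of proof, that NF-κB contributes substantially to the induction of CD38 mRNA by interleukin-1β in human astrocytes.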